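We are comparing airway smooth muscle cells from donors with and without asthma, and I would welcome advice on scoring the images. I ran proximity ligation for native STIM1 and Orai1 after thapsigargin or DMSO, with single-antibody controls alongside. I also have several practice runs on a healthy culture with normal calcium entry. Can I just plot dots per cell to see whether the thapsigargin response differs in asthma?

Test that choice first. Store depletion clusters these proteins, and dots can grow without becoming more numerous, so level counts need not mean unchanged association. Whether counts rise varies by lab, for reasons nobody has tested.

In your practice runs, measure count, integrated intensity and mean dot area (total positive area divided by count) per cell. Use Fiji's Analyze Particles with one control-derived threshold per experiment, without splitting or excluding large dots. Pick the measure that most reliably distinguishes thapsigargin from DMSO, and lock it in before comparing donor groups.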